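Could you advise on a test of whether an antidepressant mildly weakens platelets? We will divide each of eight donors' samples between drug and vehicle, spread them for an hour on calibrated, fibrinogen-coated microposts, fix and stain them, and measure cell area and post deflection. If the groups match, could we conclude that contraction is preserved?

Most people would worry about donor differences, but your split samples take care of those.

A reassuring image can conceal a loss when the measured outcome needs only part of the underlying activity. Old mice, for instance, can retain nearly normal ear emissions after losing many hair cells, possibly because the survivors are enough. On glass, mildly inhibited platelets similarly keep their shape and adhesion length, and it takes super-resolution to see the looser packing of vinculin, actin and myosin.

That concealment requires an outcome that levels off before force does. Your posts bend in proportion to force, so halving the pull halves the deflection. Go ahead, convert deflections to force per cell, and compare paired donor means. A narrow confidence interval around zero difference would support preserved contraction under these conditions.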